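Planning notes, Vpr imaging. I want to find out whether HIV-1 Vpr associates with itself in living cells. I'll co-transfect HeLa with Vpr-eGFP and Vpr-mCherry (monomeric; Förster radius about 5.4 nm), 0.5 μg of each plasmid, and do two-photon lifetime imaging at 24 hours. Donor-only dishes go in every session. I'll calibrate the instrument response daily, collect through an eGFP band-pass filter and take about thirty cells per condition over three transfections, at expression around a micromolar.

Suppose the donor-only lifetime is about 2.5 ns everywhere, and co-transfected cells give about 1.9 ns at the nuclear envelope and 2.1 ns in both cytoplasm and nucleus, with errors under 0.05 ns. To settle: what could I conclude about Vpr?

Let's first turn the lifetimes into apparent FRET efficiencies. We get 1 − 2.1/2.5, or 16%, in the cytoplasm and nucleus, and 24% at the envelope. Both shifts are far beyond the errors. If we were nevertheless wrong about Vpr, the cause would have to arrive with the acceptor, where donor-only dishes cannot see it.

Could mCherry simply be close by chance? At one micromolar, molecules are roughly 120 nm apart, against a Förster radius of 5.4 nm. Random transfer of 16% would need acceptor concentrations of several hundred micromolar, so we are short by more than a hundredfold. Could the tags bind each other? mCherry is monomeric, and eGFP's weak tendency to dimerize is with itself, at around a hundred micromolar. Neither offers a credible route to this much transfer.

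The envelope deserves a separate look, because confining proteins to a surface increases chance encounters. We would need roughly a thousand acceptors per square micrometer to account for the extra eight percentage points. Strong enrichment could approach that, so crowding may contribute there, but it cannot explain the diffuse cytoplasmic and nuclear signal.

We can conclude that tagged Vpr associates with itself in living HeLa cells, in the cytoplasm and nucleus and very probably at the envelope, with the tags within about 10 nm. Free mCherry co-expressed with Vpr-eGFP would be a useful confirmation and should give nearly 2.5 ns. The lifetimes do not tell us the number of subunits or exclude a bridging partner, and the stronger envelope signal could reflect more association, different geometry or local crowding.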